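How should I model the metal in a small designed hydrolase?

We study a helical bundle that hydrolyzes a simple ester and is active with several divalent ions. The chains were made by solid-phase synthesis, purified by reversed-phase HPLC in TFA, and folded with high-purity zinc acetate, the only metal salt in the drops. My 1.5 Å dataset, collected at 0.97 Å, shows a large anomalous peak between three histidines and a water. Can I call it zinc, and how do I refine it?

Yes, model it as zinc with the data you have.

The added metal becomes a doubtful guide when a protein has already loaded itself inside a cell. A recombinant aminopeptidase, for example, can hold on to host manganese despite EDTA and added zinc, and that manganese looks much like zinc in refinement. Such samples call for fluorescence and measurements on either side of the zinc edge.

Your chains were chemically synthesized, so there was no host to supply a competing metal. They were also purified in acid, where histidines are protonated and bind metals poorly. The site first formed in the presence of zinc, which makes the ordinary procedure appropriate.

1. Finish building the peptide, then place a zinc ion at the center of the difference peak. Confirm that it coincides with the anomalous peak.

2. Use zinc scattering factors for your wavelength. If you refine against separate Friedel mates, f″ is about 2.5 electrons.

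3. Check that each histidine ring presents a nitrogen to the metal. Apply gentle restraints near 2.0 Å for Zn–N and 2.0–2.1 Å for Zn–O.

4. Refine, and compare the zinc B-factor with those of its ligand atoms. They should be similar.

5. If the B-factor is much higher, or there is negative density on the ion, refine its occupancy. Also check whether it lies on a crystallographic symmetry axis, which is common in bundles and requires the corresponding fractional occupancy.

6. Inspect the residual map, which should be flat around the site. If the density for the water is elongated or branched, consider acetate from your zinc salt.

In the paper, state how the peptide was prepared and that zinc was assigned from the sample composition, coordination geometry, and anomalous peak. You do not need another synchrotron visit for this.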